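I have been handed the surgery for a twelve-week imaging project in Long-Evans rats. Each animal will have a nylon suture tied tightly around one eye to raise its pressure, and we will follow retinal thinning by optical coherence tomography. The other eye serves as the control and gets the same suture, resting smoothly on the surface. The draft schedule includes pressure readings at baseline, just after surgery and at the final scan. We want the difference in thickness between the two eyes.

A quick subtraction of one eye from the other could understate the damage, because both might be hypertensive. A loop lying flat gives a normal pressure at first but appears to tighten, and pressure can roughly double within three to five weeks. Our schedule would hide that until the end, so I am changing the plan.

I will pass 8-0 nylon through five or six subconjunctival anchors, 1.5 mm behind the limbus, and tie a slipknot secured with three simple throws. On the experimental side, I will tighten until forceps no longer pass easily.

The control side matters most. There I need a very loose loop, with visible gaps between the exposed thread and the conjunctiva. I will look again after the last throw and redo anything lying flat. Sliding forceps underneath is not enough, since a snug loop allows that too.

Nobody has established how large the gaps must be. I will photograph pilot eyes, follow them for at least five weeks and copy those whose pressure stays normal.

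At two minutes, tight eyes should read around 45 mmHg. A normal control reading will not tell me whether that loop is loose enough, so I will measure both eyes weekly until the endpoint, with the rats awake and at the same hour.

I am writing the acceptance rule now: at least 80% of a control eye's readings must be below 20 mmHg. I will check that cutoff against our baselines, inspect each eye for upward drift and report exclusions. Even loose loops sometimes fail, and each failure costs me a pair, so I need spare rats. The evidence on failure rates is thin, and the pilot will help me judge ours.

If we add acuity testing, I will compare against the sham eye as well as baseline, because even a loose suture can reduce acuity.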